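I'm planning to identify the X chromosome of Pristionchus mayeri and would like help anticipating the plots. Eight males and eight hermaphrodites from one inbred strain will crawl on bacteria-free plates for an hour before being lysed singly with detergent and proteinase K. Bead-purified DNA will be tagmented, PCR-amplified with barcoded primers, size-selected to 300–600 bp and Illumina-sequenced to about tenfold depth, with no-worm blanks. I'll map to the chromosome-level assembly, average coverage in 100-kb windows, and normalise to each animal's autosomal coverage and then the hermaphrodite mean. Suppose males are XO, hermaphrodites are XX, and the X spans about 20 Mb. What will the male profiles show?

Your signal comes from males carrying one X for every two copies of each autosome. Their sperm preserve that ratio on average, since half carry an X.

The main question is whether amplified single-worm libraries are even enough to show it. An adult supplies roughly a thousand or more genome copies, so even substantial losses leave many independent molecules per window. Tenfold depth gives roughly 3,000 read pairs per 100 kb with paired 150-base reads, making counting noise only a few percent. Tagmentation and PCR add sequence bias, but this is largely shared among libraries and cancels against the hermaphrodite mean. To hide the X, the remaining bias would have to approach twofold, along one whole chromosome and specifically in males, which is implausible. Residual gut bacteria may cost you reads, but these will scarcely map to the worm assembly.

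You should see male autosomes centred on 1 and about 200 windows, spanning the 20-Mb X, centred on 0.5, or −1 on a log2 scale. Hermaphrodites will sit near 1 throughout. A few repeat-rich windows may stray towards 1, but the chromosome-wide drop should be clear in each successfully sequenced male.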